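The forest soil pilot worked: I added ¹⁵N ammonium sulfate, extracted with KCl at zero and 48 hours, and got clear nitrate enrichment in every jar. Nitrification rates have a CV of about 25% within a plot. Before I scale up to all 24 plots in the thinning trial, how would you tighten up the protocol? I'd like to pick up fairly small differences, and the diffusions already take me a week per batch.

I'd put the effort into compositing, since plots are your true replicates. Pool 10 to 15 cores per plot by horizon, sieve to 4 mm, and run duplicate jars at fixed temperature and about 60% water holding capacity. Mix the label in dropwise, and take time zero at 15 minutes.

Measure ammonium enrichment at both extractions and calculate rates using the average, because thinning may change how quickly mineralization dilutes the label. That can mimic a small treatment effect, however well you replicate. If you only need gross nitrification, ¹⁵N nitrate pool dilution avoids both ammonium isotope measurements and substrate stimulation.

Freeze the extracts and diffuse larger batches in parallel, each with balanced treatments, KCl blanks and standards.

Check power first: with 12 plots per treatment and a 20% CV among plots, you can reliably detect differences of about 25%.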